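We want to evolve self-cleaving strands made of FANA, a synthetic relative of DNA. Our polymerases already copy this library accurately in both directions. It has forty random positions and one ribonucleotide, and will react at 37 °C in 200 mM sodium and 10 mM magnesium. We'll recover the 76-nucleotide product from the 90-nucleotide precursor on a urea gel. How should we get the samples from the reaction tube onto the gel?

Most people would worry about copying an unnatural backbone, but your polymerases have that covered.

I'd look at the reliance on one separation to establish identity. Whatever shares the target's position is collected under the target's name. An antibody fragment purified from cattle plasma, for example, can give one tidy size-exclusion peak that also contains bovine light chains.

Your stowaway would be an uncut 90-mer compact enough to run at 76. It would exaggerate cleavage and be amplified every round. In DNA selections, carried-over salt lets guanine-rich strands fold within minutes of cooling and stay folded through a urea gel, so non-catalysts can take over. For FANA this is only a suspicion, since backbone chemistry affects folding.

I would borrow the DNA workup. Stop with 20 mM EDTA, ethanol-precipitate, and rinse the pellet with 70% ethanol. Take it up in 7 M urea with EDTA, adding no salt. Have the gel waiting, heat for five minutes at 90 °C, and load straight away.

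Then test the first band that grows, using strands with different labels on either side of the ribonucleotide. Real scission should separate the labels into two fragments, whereas folding should leave both in the fast band.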